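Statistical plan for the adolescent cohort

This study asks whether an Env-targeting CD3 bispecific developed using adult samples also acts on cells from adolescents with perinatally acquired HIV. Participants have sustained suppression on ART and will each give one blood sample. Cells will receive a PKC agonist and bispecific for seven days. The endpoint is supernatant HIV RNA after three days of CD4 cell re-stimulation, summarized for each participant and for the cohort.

Each sample will supply replicate vehicle (V), agonist-only (A), agonist plus irrelevant bispecific (C), and agonist plus active bispecific (T) cultures. Bispecific concentrations and viable CD4 inputs will be matched, with antiretrovirals present throughout. V and A are needed because agonist exposure can independently reduce the endpoint, so comparing only T with C could misclassify hidden activity as failure.

We will first estimate A/V per participant. Declines exceeding replicate variability will be flagged under a rule locked before T is examined. We will also verify that C/A approximates one and that C leaves room above the quantification limit.

The treatment effect will be 100 × (1 − T/C), calculated from medians and assessed by rank test. Null findings in flagged participants will be classed as inconclusive about killing. Results will be tabulated for the full cohort and by flag, with no exclusions on that basis.

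Recruitment will allow for roughly half being flagged. This allowance is poorly established and will be checked against our own A/V values. Reduced RNA will not be taken as proof of cell death.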